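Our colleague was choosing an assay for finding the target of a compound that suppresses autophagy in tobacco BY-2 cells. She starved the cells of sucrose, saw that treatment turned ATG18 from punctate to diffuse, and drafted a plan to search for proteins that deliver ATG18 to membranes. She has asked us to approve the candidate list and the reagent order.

The order should wait, because every candidate assumes that ATG18 has left the membranes. It would look equally diffuse if it had accumulated on many minute structures that could not expand. Her search could then miss the affected step entirely.

She should repeat her exact treatment alongside fed and starved solvent controls, break the cells in cold, detergent-free buffer, clear debris, and sediment membranes at 137,000 × g for 20 minutes. She should blot input, supernatant and pellet for ATG18, ATG12–ATG5, and membrane and soluble markers. The deciding value is the treated pellet's target/membrane marker ratio over the starved control's. ATG8–PE needs a separate measurement at about 30 minutes, on a 13% gel with 6 M urea.

Her list is reasonable if early proteins leave the pellet while inputs stay constant. If they remain and ATG8–PE declines, she should prioritize events after binding, up to and including lipidation. If lipidation also survives, assembly factors become better candidates. Before redirecting the project, she should exclude aggregation by flotation and confirm that the cells are alive.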